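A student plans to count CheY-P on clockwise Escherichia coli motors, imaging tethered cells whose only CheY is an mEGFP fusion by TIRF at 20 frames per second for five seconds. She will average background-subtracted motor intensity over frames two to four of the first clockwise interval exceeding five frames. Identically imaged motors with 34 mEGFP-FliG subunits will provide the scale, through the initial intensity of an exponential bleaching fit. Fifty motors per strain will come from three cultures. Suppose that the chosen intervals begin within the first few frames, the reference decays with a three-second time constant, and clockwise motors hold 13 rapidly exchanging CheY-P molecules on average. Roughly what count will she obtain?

The count is 34 times the CheY motor intensity divided by the fitted initial FliG intensity. The two are extracted differently: the reference is extrapolated to the start of illumination, while CheY is measured after some exposure. Bleaching therefore biases the count downward, and the question is by how much.

Each frame lasts 0.05 seconds. If the clockwise interval starts within the first few frames, its second to fourth frames are centred roughly 0.1 to 0.3 seconds after illumination begins. With a three-second time constant, the surviving fraction is between exp(−0.1/3) and exp(−0.3/3), or about 97 to 90%. Even permanently bound molecules would thus read as 11.8 to 12.6 instead of 13. Rapid exchange should reduce that loss, because bleached molecules are replaced from a cytoplasmic pool that is, on average, less strongly illuminated. Losing a third of the signal would require a delay of about 1.2 seconds, well beyond the stated timing.

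Exchange might also seem to blur away the signal, but the camera integrates light from whichever molecules occupy the motor. Thirteen occupied sites give the same average brightness however often their occupants change, while freely diffusing CheY contributes to the subtracted background. Skipping the first frame also avoids the exposure that straddles the switch.

Finally, CheY binds somewhat further from the membrane than the FliG tag, and so sits in a slightly weaker evanescent field. A rough offset of 5 to 10 nm against a decay depth of 100 nm or more costs several percent, or about one molecule at most. The shared fluorophore and imaging conditions otherwise make the brightness per molecule comparable.

She should obtain roughly 12 molecules per clockwise motor, close to the true 13. The difference in analysis causes only a small underestimate, and the method is adequate as planned.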